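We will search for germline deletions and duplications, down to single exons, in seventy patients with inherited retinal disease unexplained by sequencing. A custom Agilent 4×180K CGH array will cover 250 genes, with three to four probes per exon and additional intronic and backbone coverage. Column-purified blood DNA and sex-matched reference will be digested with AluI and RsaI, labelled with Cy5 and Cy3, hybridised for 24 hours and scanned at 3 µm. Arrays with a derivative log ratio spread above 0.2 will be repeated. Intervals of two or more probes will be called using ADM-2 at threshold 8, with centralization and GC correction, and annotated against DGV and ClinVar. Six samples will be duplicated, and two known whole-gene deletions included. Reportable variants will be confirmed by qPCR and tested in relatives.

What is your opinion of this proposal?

Much depends on whether a single exon can generate enough signal to be called. The laboratory steps raise little concern, since column-purified blood DNA suits this labelling method, sex-matched references keep X-linked genes interpretable, and GC correction limits waviness. Two-probe calls could admit false positives, but qPCR confirmation should stop those reaching a report.

False negatives are harder to dismiss. The ADM-2 score behaves roughly like the mean log ratio multiplied by the square root of the probe count and divided by the noise. A heterozygous duplication ideally gives a log2 ratio of 0.58. At your permitted spread of 0.2, three or four probes would score roughly 5 to 6, well below 8. Even at 0.15, they would score only about 7 to 8. A heterozygous deletion would score roughly 9 to 10 at a spread of 0.2, but modest signal compression or one poor probe could take it below threshold. These are approximations, because ADM-2 weights probes by their individual errors, but they show that allowing two-probe intervals does not make such intervals detectable. Intronic probes help only when the event extends far enough to include them.

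Your controls would not expose this problem. Whole-gene deletions span many probes and should pass easily, while duplicate arrays can agree perfectly by missing the same variant. Confirmation by qPCR tests only what has been called. You could therefore pass every quality check while reporting patients with single-exon changes as negative.

I would proceed with two changes. First, run known heterozygous single-exon deletions and duplications on this design before the patient samples. Second, use those results to set a lower calling threshold within the targeted genes, probably around 4 to 5, letting your planned qPCR resolve the additional plausible calls. I am confident that threshold 8 carries a substantial risk of missing single-exon duplications, and moderately sure it would lose some deletions, but the best replacement value has to come from those controls.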